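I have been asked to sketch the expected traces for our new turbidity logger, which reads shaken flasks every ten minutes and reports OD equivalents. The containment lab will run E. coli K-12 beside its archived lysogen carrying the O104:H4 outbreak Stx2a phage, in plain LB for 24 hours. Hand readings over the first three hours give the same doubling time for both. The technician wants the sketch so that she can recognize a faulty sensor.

If I extend those early readings to a shared plateau, she may reject a working sensor. This lysogen can keep pace with its parent and then lose most of its turbidity, apparently because the prophage induces without any added inducer.

I will draw overlapping exponential traces, a lysogen peak near the start of stationary phase, and a fall to roughly 10-30% of the parent's final OD. That forecast has a narrow basis and may not carry over to other aeration conditions or Stx2a phages. A pilot in our own flasks, with uninduced phage release measured alongside, must set the timing and depth.

We will keep the entire trace and report doubling time, peak OD, final OD, and 1 − final/peak. I also want qPCR on the exponential starter and final whole culture. With ΔCt = Ct(phage) − Ct(chromosome), the fold increase is 2^(−ΔΔCt), where ΔΔCt is final minus starter. A large increase with falling turbidity supports induction. Viable counts will check cell death independently of the sensor, and colony PCR will check that survivors retain the prophage.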